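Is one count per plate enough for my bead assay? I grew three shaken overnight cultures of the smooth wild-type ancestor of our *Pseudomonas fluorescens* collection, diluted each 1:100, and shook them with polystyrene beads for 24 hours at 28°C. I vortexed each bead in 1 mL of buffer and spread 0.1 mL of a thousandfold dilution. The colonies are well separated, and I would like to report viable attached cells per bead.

Yes, a single total will do. Separate tallies become necessary when the starting strain is a wrinkly matrix overproducer, such as a *wspF* mutant. Variants that shed that expense can spread during shaken growth, leaving a sizable smooth minority in the bead harvest. Calling the whole count wrinkly then inflates the answer.

You started with the smooth wild type. It has no costly overproduction for a suppressor mutation to relieve, and you are making no claim about wrinkly cells, so that concern does not apply.

Use the ordinary calculation, in which colony-forming units (CFU) per bead equal colonies × dilution factor × recovery volume / plated volume. With your volumes, that is colonies × 1,000 × 1 / 0.1, so multiply each count by 10,000. Work this out for each of the three cultures, then give the individual values with their mean and spread. Label the result as CFU recovered per bead, since any cells that remain stuck together produce just one colony.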